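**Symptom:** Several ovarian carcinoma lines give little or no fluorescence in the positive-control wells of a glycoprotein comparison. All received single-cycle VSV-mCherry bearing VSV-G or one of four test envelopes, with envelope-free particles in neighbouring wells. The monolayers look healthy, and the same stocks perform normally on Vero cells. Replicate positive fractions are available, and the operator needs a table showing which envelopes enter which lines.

**Likely mistake:** The customary response is to reject these lines and express the rest relative to VSV-G. This assumes that VSV-G enters everything equally well. Where it does not, rejection throws away cells open to other glycoproteins, and division inflates their scores.

**Diagnosis:** Examine all four test envelopes against that line's dose-matched background.

- If any is reproducibly positive, retain the line. The core functions there, and the control's failure suggests an entry block. Check a solitary positive by antibody blocking or receptor knockdown.
- If none is positive, look again at 72 hours. Mark persistent negatives as unresolved pending an independent entry assay.

**Remedy:** Tabulate all five envelopes separately. Using equal cell numbers and unsaturated doses, obtain m = −ln(1 − p) from positive fraction p, then T = (m − m_background)/v for stock volume v. Enter log10(T_line/T_Vero) for each stock, or an upper bound if nothing is detected. This scale is a suggestion that has not been validated, so check that two dilutions give similar values.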